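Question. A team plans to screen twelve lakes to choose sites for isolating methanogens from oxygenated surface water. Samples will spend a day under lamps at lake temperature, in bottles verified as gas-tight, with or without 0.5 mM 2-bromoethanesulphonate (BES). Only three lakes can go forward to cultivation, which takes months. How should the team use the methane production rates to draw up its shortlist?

Model answer. Leakage is the usual fear with dissolved methane, but these bottles are known to be tight.

The weak point is ranking sites by how much activity one inhibitor removes. That measures the target only if nothing else contributing to the signal responds. In amyloid research, an inhibitor of cluster formation on fibrils also neutralises clusters made by another route, so the lost activity points to the wrong origin.

Here the signal is methane, and the second action happens to oppose the first. BES can stimulate production in lit, oxygenated lake water, sometimes many-fold and without detectable methanogen activity. Control minus BES thus equals the methanogenesis blocked minus the extra production provoked. A lake with active, fully inhibited methanogens could score zero and be discarded. Because stimulation varies, even the order of the lakes is unreliable.

The team should base its shortlist on direct evidence. It should measure methanogen mcrA and 16S rRNA genes and transcripts in unamended bottles at the start and end, with known detection limits, and repeat on another date. Lakes with consistent expression go first. A decrease under BES strengthens their case, but an unchanged or increased rate should not remove a lake whose methanogens are expressing mcrA.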